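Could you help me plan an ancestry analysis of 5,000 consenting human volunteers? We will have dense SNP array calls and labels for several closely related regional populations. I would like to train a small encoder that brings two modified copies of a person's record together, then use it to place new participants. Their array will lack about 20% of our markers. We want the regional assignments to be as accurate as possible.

An array reports two alleles per marker, and a change of array leaves some markers unread. That makes masking seem the natural training corruption. In dog clade assignment, however, masking alone produces some four times the held-out error of allele flipping, and stronger masking is no fix. This lead is not established for subtler human structure.

Begin with both. For each copy, choose independent flip and mask rates uniformly from close to zero up to 0.99. Flips convert homozygotes into heterozygotes, and heterozygotes into either homozygote equally often. Mask next, then one-hot encode, including a missing state.

On complete human genotypes, t-SNE and UMAP classify more accurately and run far faster. With your level of gaps, filled with the commonest genotype, expect them to lose about half their accuracy, while an encoder trained with both corruptions loses almost none.

Compare masking, flipping and both across seeds. Give held-out volunteers the second array's gaps and assign regions by three nearest training neighbors. Use both corruptions unless another option wins by more than the seed variation.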